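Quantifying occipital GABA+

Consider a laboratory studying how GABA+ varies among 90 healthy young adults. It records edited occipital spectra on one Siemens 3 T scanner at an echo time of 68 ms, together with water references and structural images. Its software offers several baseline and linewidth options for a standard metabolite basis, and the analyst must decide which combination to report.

A model should be judged by the region its GABA component occupies. Macromolecules contribute roughly half the edited peak, and an unassigned feature adjoins it at 3.2 ppm. When neither is modelled, GABA may spread over both, producing an excellent residual and a poorer measure of individual variation.

The analyst should therefore view the averaged data with every component, the baseline and the residual. Coverage of 3.2 ppm suggests overestimation, whereas a baseline lifted at 3.0 ppm suggests underestimation. A fit free of both is preferable even with conspicuous residual peaks.

Where possible, refit using a stiff baseline and a macromolecule Gaussian (3.0 ppm, 14 Hz wide at half maximum, two protons). Report its total with GABA, and inspect again for spreading.

Because GABA is more abundant in grey matter, also rank-correlate water-referenced values, uncorrected for tissue, with grey matter fraction, leaving out bivariate outliers. Bootstrapping participants can expose a clearly inferior model. This test is indirect and, at this sample size, uncertain by about ±0.2, so component shapes should settle close cases.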